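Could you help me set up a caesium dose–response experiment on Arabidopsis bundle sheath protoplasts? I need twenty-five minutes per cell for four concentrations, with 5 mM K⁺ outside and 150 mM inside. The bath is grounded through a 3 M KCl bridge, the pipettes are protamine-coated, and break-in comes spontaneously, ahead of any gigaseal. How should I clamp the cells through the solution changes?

Reference drift is the usual concern when changing solutions, but your KCl bridge should keep that small. I'd think more about the waiting. When measurements are brief and the gaps long, survival can depend mostly on the conditions during the gaps, and those that suit an intact cell may not suit a breached one.

Your gaps are spent at the holding potential. In protoplasts that break in before sealing, the customary −60 to −80 mV often brings a growing inward current and then cell loss, which would mask block and cost you the later doses. Nobody knows why, and this rests on one laboratory's experience.

Start with a command of 0 mV, set before contact. Let the current fall and stabilize, which usually takes under ten minutes, and check resistance and access with small steps. Stay at zero during every wash-in, measure block with one-second negative pulses, and return for 20–30 seconds between sweeps. K⁺ channels remain open there, so leave leak subtraction off.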